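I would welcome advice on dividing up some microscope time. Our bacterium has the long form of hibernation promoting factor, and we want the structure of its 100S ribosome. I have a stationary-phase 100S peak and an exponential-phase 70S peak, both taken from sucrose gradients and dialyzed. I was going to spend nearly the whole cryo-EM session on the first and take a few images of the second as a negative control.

Screen both before dividing the time, because your 70S sample may be rich in true dimers. The long factor is itself a dimer, so ribosomes carrying it probably capture vacant partners after fractionation. Evidence is limited to one species, so count dimers (D) and monomers (M) on your own grids. The fraction of ribosomes in dimers is 2D/(2D+M). Confirm a reproducible 30S–30S contact, classify pairs from both samples together with source labels, and pool them if they mix. For a negative control, use a strain lacking the factor or its C-terminal domain.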